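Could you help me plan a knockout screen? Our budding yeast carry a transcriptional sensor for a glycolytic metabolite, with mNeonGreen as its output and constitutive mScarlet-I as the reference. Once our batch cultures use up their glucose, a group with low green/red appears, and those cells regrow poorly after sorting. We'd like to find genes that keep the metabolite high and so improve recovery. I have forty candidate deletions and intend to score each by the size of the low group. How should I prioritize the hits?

First establish whether that group is really low in the metabolite, because your whole ranking depends on it. Glucose exhaustion strongly acidifies a subset of yeast, and those cells tend to recover poorly. Acid also dims mNeonGreen much more than mScarlet-I. Both of your observations could therefore arise with no metabolite difference.

The proteins' usual quoted pKa values hide this, but reported values in yeast are about 5.4 and 4.0, respectively. Taking the fluorescent fraction as 1 / (1 + 10^(pKa − pH)), expect a ratio roughly threefold lower at pH 5. That is only an estimate, but it means your screen could end up ranking pH maintenance. Neither normalizing to the wild-type median nor trading the colors would prevent that.

Here is the order I would work in.

1. Change the sensor's output to mScarlet-I and remove the old red reference. Confirm its range with a treatment known to move your metabolite.
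2. Score each unbudded single cell as red fluorescence height divided by forward-scatter height (FSC-H), using size as a partial proxy for expression capacity. These first two changes matter most.
3. Grow constitutive controls for both proteins to exhaustion. Check that red follows FSC-H and that red/FSC-H has one mode. If the green control develops a low group too, your original split cannot support the metabolite claim.
4. Coexpress pHluorin2 with the new sensor, keeping mNeonGreen out because the spectra overlap. Its violet-excited to blue-excited green ratio falls with acidification.
5. About four and eight hours after exhaustion, assign pH groups with a two-component Gaussian mixture and compare their red/FSC-H.

If a difference persists, rank the deletions on red/FSC-H in replicate cultures, matched for time since exhaustion. Record growth and the acidic fraction too, and confirm leading hits with an independent metabolite assay. If it disappears, screen directly for a smaller acidic fraction and better regrowth.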